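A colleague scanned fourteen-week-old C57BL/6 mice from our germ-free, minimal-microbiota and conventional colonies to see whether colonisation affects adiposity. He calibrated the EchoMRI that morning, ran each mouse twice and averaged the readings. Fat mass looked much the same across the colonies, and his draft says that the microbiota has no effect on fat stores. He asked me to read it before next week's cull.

These colonies differ greatly in caecal mass, at roughly 3, 1.5 and 0.5 g respectively, in animals carrying only 2–4 g of fat. EchoMRI appears to count a variable share of germ-free caecal contents as fat, so matching readings may hide leaner germ-free mice. Calibrating and averaging cannot remove that bias, and subtracting caecal weight from body weight leaves it untouched. Nor should he rescan after removing the caecum, which can push conventional readings upwards.

The conclusion should rest on depots weighed at the cull. One person weighs each mouse and takes out and weighs the full caecum. Another, unaware of colony and caecal size, weighs interscapular brown, inguinal white and visceral white fat cut to fixed landmarks. He should compare each depot in grams as an adiposity index, using live lean mass or caecum-free body mass as a covariate for size.

Evidence for this artefact is narrow, so he should look for inflated germ-free readings by plotting scanned fat against summed depots. Meanwhile, the draft must say that the scans cannot establish similar fat mass.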